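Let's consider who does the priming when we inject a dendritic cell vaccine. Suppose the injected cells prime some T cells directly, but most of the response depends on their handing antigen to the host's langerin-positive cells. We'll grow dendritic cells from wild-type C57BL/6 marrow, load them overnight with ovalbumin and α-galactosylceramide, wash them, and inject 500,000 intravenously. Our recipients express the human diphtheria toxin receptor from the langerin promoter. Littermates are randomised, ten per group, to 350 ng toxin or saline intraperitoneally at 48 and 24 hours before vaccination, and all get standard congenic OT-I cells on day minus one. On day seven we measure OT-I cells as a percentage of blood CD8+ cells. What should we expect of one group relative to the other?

We should expect a much lower OT-I percentage in the toxin group than in the saline group, though still above what we would see without vaccination.

The toxin removes the host's langerin-positive cells, including the cross-presenting CD8α+ dendritic cells in the spleen that collect material from intravenously injected cells. On our assumption, that removes the route responsible for most of the priming. Our vaccine cells and OT-I cells lack the human receptor, so any remaining toxin spares them. The vaccine cells also carry H-2Kb and can present ovalbumin peptide themselves, which supplies the smaller response that remains.

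We might wonder whether the depleted cells return soon enough to close the gap, since we stop dosing before vaccination. The splenic population does recover, but over several days to a week or so, while the injected cells are short-lived and most handover and priming occur in the first two or three days. Depletion therefore covers the period that matters, and the saline group should still be well ahead when we bleed on day seven.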